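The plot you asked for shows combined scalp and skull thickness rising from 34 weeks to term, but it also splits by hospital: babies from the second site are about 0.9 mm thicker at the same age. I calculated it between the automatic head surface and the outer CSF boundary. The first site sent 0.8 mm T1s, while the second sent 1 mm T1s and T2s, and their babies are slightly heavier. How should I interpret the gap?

I'd treat the gap as a measurement difference until shown otherwise. It is about one voxel, and a large fraction of a layer only a few millimetres thick. There are three likely contributors, in this order:

- The segmentation may behave differently when given a T2, shifting either the skin or the CSF boundary. On T1 alone, CSF and bone are both dark and hard to separate. If you use FSL's betsurf, adding T2 can worsen the neonatal skin surface, though that may give bad patches rather than a steady offset. Rerun about ten babies from the second site using only their T1s, which is the quickest informative test.
- Coarser voxels and different sequence settings can make a thin layer look thicker. Blur and resample some of the first site's scans to 1 mm and rerun them, and compare fat suppression and bandwidth between protocols.
- Heavier babies may have more scalp fat, although a slight weight difference is unlikely to explain it all. Add weight at scan to a model with age and site, and see how much the gap shrinks.

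Overlay both boundaries on a few babies matched for age and weight to see which one is displaced. If matching the inputs removes the gap, process everyone that way. Otherwise, keep site as a covariate and report the offset without calling it biological. The rise with age is credible if it appears within each hospital with a similar slope.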